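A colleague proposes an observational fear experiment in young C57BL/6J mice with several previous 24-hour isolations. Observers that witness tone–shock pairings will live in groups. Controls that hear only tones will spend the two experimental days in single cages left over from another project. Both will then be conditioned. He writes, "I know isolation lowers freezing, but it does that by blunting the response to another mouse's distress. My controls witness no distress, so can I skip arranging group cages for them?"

The controls need group cages too. Two days alone does reduce freezing in observers like these, mainly during their own tone–shock trials, but your explanation is only one possibility. Isolation may instead lower conditioning or freezing whether or not a mouse has witnessed anything. In that case your controls would freeze less because of housing, and you would count the gap as observational learning.

Keep both sets with their cagemates before and between sessions, separating them only briefly for procedures. That protects the comparison under either explanation.

If you want to test your idea, randomize cages from one cohort to group or single housing and run them together. Give both arms clean cages 24 hours before habituation. Within each arm, have half witness tone–shock pairings and half tones only. Compare freezing during direct conditioning, with a shock that keeps it below ceiling. A drop mainly among shock witnesses means a reduced observational boost, while an equal drop in both means a general effect.

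For the present experiment, group-house every observer and control.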